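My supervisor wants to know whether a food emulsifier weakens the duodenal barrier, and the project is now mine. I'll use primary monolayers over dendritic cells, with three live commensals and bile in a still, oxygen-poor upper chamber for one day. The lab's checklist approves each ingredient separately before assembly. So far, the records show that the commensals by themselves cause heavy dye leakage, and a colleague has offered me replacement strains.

I'll keep our strains for now. Commensals and fasted-state bile can each ruin this epithelium yet spare it together, so that checklist could reject my usable baseline. With little evidence across consortia, I must test ours directly. I'll cross bacteria or none with 0, 2, 4 and 8 mM bile in the otherwise finished model. Approval will depend solely on combined wells staying as alive and tight as hypoxic wells without either, allowing for replicate variation. Then I'll compare emulsifier with vehicle at the approved dose nearest 4 mM.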